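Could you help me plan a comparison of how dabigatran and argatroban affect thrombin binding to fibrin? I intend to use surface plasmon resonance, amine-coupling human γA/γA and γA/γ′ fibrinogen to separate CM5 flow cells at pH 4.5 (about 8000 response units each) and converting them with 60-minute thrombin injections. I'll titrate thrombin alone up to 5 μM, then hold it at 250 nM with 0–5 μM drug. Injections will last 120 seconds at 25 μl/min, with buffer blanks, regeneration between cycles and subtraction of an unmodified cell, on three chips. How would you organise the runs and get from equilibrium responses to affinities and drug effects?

Chip-bound fibrin lacks a clot's architecture, so absolute affinities may differ somewhat. However, thrombin recognises local sites in the E region and γ′ chain, and both drugs act on soluble thrombin facing the same surface. Immobilisation is therefore unlikely to distort their comparison.

On each chip, stabilise the baseline after conversion, run twofold thrombin dilutions, then interleave the two premixed drug series in random order. Match solvent throughout, include drug-only blanks, and repeat 250 nM thrombin regularly to track surface decay.

Subtract the reference cell and blanks, then average the plateau near each injection's end. Fit γA/γA to Req = Rmax × C/(Kd + C), adding a second, tighter site for γA/γ′ if the data support it.

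Express drug responses as percentages of the neighbouring thrombin-only controls and fit each for maximal change and midpoint. Since 250 nM thrombin exceeds both inhibition constants, midpoints will largely reflect titration of the enzyme. Report apparent Kd values, and compare the drugs by the direction and size of their maximal effects, as mean ± SD across the three chips.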